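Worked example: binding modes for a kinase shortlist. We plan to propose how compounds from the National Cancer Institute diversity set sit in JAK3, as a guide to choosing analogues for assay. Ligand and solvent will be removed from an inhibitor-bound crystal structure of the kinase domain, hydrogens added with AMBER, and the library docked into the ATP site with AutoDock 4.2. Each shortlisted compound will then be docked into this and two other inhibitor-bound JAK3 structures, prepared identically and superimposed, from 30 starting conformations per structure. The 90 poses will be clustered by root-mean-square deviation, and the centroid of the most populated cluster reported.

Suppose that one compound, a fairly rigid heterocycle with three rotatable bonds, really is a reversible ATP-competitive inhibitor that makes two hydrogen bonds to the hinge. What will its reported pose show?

I picture this molecule arriving at the ATP site. In solution it would shed water, slide its flat core between hydrophobic side chains and pair with the hinge backbone. In the calculation it meets a dry, frozen pocket, so I first wonder whether that pocket is in a state it would recognise. Each structure was crystallised around an inhibitor, which leaves the cleft open and the hinge presented for binding. A side chain could be awkwardly placed in one, but all three would probably have to obstruct it for the true pose to disappear. Losing the water matters little to two direct hinge bonds.

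Next I follow it through the search. Could it miss its real position, or be rewarded for a false one? With only three rotatable bonds it has few shapes to try, and 90 runs should sample them well. AutoDock's scoring is approximate, but it rewards burial and directional hydrogen bonds, which are what hold this compound in place. For an artefact to win the clustering, a wrong pose would have to recur more often than the one satisfying both. That is a serious worry for a floppy ligand or a nonbinder, and much less so here. A flipped core that also pairs with the hinge is the most credible rival.

Finally, I ask whether it is still chemically itself when scored. It keeps whichever tautomer it was assigned, so a misplaced ring hydrogen could swap a donor for an acceptor. That deserves a glance at the input, but nothing given suggests it has happened.

I expect the reported pose to show the heterocycle in the adenine pocket, beside gatekeeper Met902, making two hinge hydrogen bonds, most likely to the Glu903 carbonyl and Leu905 NH, or to the NH and carbonyl of Leu905. The substituent positions will be less certain than the core, but the pose should be a reasonable guide to choosing analogues.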